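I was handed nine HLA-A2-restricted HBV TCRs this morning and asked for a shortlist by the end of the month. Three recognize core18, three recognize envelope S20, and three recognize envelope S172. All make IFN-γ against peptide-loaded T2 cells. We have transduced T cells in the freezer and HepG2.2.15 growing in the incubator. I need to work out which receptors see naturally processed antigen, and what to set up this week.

A quick HepG2.2.15 screen could wrongly condemn all my S172 receptors. Such TCRs can miss that line yet recognize infected HLA-A2-positive HepaRG, perhaps because low envelope meets modest avidity. Background might contribute too, though evidence is thin. I'll therefore vary both immediately, running S-transfected HLA-A2-positive HeLa and envelope-rich HepG2-SML alongside it, with antigen-negative counterparts, and reading IFN-γ and killing. Good core18 or S20 responses won't reassure me. I'll call an S172 receptor a nonrecognizer only if it fails where another S172 receptor responds specifically.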